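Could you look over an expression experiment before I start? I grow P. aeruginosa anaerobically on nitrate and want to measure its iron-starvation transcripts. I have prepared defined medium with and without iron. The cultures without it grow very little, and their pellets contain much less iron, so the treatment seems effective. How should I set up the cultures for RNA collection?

Keep iron in both arms and restrict it with the Fe(II)-binding protein calprotectin. Neither of your observations demonstrates a starvation response. On nitrate, omission can halt growth with little PrrF or pvdS induction, whereas calprotectin lets cells grow and strongly induces both.

Prepare medium with 10 mM nitrate, 1 mM calcium for tight binding, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Give one arm 10 µM calprotectin heterodimer in 20 mM Tris, 100 mM NaCl, pH 8.0, and the other matching buffer. Start replete precultures at OD600 0.05 in oxygen-purged, stoppered, acid-washed glass, and collect after about 8 hours at 37°C.

Success means continued growth alongside raised PrrF, feoB, and phuR, even if pellet iron holds steady. Verify that nirS exceeds aerobic levels, and watch znuA and mntH2 because other metals are bound too.

Experience differs between laboratories, so first try 0, 10, and 20 µM. Take the smallest dose that raises PrrF while viable counts increase.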